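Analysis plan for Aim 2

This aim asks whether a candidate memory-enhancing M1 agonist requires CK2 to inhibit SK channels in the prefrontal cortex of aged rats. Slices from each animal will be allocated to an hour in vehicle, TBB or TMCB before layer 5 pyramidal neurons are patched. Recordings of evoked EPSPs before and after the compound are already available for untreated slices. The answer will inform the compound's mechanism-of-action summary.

The primary endpoint will be the fraction of apamin-sensitive tail current that survives the compound, F = (I_compound − I_apamin)/(I_baseline − I_apamin). Every voltage-clamp recording will end in 100 nM apamin. We will report inhibitor-minus-vehicle differences with confidence intervals, taking movement toward 1 as support for CK2 dependence.

EPSP decay will be secondary, because CK2 inhibitors can lengthen it through an SK-independent action, mimicking blockade while channel inhibition continues. Normalization after pretreatment would mask this. Since the literature is inconsistent, we will check our tissue using raw baseline time constants and inhibitor wash-ins with and without apamin.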